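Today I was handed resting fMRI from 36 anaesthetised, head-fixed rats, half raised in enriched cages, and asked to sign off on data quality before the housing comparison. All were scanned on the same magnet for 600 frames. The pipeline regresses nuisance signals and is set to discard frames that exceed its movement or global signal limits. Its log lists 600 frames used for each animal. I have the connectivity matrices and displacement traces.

The main thing is to correlate each connection with mean framewise displacement across the rats and see whether the results look like chance. I will permute the displacement values among animals repeatedly, overlay the null and observed densities, and look for more than 95% shared area.

Is that enough, given that the pipeline can discard frames? It would not be if animals had lost different amounts. Their means would then omit the worst movements, and connectivity could depend on data loss despite a pass on motion. I would have to test the number scrubbed and proportion retained too.

But the log shows 600 of 600 for every rat. Nothing was scrubbed, retention is 100% throughout, and I cannot correlate connectivity with a constant. Each mean already covers the whole scan.

So I will run the ordinary motion check. If it fails, I will review denoising and individual scans before anyone compares housing. If it passes, I will sign off, noting that the cutoff is conventional and individual connections could still be affected.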